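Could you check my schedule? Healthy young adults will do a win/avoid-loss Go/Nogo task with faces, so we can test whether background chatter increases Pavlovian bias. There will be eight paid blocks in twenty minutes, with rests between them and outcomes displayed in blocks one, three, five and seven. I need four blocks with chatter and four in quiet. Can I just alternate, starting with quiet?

Fatigue would be most people's objection, but twenty minutes with rests is a modest demand. What catches my attention is that your treatment would arrive exactly when knowledge of results disappears. People deprived of that knowledge may feel that their actions matter less, or may play safe, and whatever accompanies the deprivation gets the credit.

All your chatter blocks would lack feedback. That alone can lift measured bias by something like 40%, although the size is uncertain, because people press less mainly when a loss is at stake. Overall accuracy may even improve. Chatter that did nothing could thus appear to strengthen Pavlovian responding without impairing performance.

Give each participant two chatter blocks and two quiet blocks under each feedback condition, counterbalancing their order. Predict greater bias without feedback, and estimate the chatter effect within each block type, adjusting for block number. Before interpreting either effect, report go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid separately. With go-to-win near ceiling, mere reluctance to press can mimic the increase expected from lower perceived control.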